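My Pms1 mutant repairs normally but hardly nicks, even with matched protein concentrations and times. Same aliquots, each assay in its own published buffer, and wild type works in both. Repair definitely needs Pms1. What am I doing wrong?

Probably nothing. The likeliest explanation is that the mutant is sensitive to a difference between the two buffers that wild type tolerates. Check total salt first, including what comes in with the proteins. Repair at 100 mM KCl can hide a defect in endonuclease activation that shows at 140 mM, even when that repair needs active Pms1. Run the nicking assay in repair buffer and the repair assay in nicking buffer, with wild type alongside, then work through these possibilities:

1. If the defect follows the buffer, swap one component at a time, starting with salt and metal. Whether your mutant is salt sensitive needs testing, so run both assays at 100 and 140 mM total KCl, or as high as wild type tolerates. If it is, lower salt should restore nicking and higher salt should reduce repair. Nicking protocols often use manganese, whereas repair uses mainly magnesium, and a mutant can respond differently to each. Also compare ATP, pH and zinc.
2. If nicking stays weak in repair buffer at the same total salt, the mutant may need its partners. Use the nicked heteroduplex with MutSα, RFC, PCNA and ATP, omit Exo1, polymerase and ligase, and read incision on a denaturing gel. Rescue would suggest that recruitment compensates for weak DNA or PCNA binding.
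3. If it still barely nicks, a little activity may be enough, since one well-placed incision can start repair. Titrate both proteins down in threefold steps in the repair assay, using an early time point.

Include nuclease-dead Pms1 in the repair assay if you haven't already, because needing the protein doesn't prove that its nuclease is needed. If that also repairs, switch to a 3' nicked substrate, since Exo1 can start directly from a 5' nick.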